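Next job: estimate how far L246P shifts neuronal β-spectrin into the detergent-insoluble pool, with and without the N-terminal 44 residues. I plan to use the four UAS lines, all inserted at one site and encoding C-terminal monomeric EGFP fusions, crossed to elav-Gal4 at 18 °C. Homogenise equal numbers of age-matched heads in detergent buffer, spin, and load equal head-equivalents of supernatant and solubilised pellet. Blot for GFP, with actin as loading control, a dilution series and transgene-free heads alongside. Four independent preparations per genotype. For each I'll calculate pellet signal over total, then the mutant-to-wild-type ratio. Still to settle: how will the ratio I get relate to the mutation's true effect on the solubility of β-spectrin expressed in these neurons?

At face value, the ratio gives the fold change in the insoluble fraction caused by L246P. Pellet over total corrects for differences in amount, the shared insertion site matches transcription, and the dilution series keeps signals within the linear range.

Could EGFP distort this? It would have to affect mutant and wild type differently, or drive so much protein into the pellet that no further shift was visible. Neither is likely. The tag is monomeric and adds about 27 kDa to a protein of over 250 kDa, at the opposite end of a long rod from both L246P and the deletion. All four constructs carry it, so a modest effect on solubility would largely cancel, and expression at 18 °C is fairly low, which limits aggregation.

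The straightforward reading holds. Calculate the ratio separately for the full-length and truncated pairs, with intervals from the four preparations. A value above 1 means L246P increases insolubility, and a fall towards 1 after truncation means that the shift depends on the first 44 residues.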